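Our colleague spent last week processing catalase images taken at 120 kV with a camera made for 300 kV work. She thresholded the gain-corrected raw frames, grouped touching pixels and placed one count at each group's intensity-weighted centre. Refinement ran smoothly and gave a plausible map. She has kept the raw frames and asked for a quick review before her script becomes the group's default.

One rule should change first. Groups of five or more pixels should have their count divided equally, so that an eight-pixel group gets one eighth per pixel. Smaller groups can stay as they are. At this voltage, big groups carry faint, probably backscattered charge that displaces the weighted centre from the true impact. Choosing the peak pixel would clearly help, but equal division helps more by muting high-frequency noise. The best cutoff may vary between cameras, so she should compare half-map correlations using unchanged alignments, then reprocess from motion correction.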